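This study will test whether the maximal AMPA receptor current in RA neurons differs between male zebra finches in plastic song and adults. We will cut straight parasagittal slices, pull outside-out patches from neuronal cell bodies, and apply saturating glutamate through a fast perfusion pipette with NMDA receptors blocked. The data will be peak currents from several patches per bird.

Slice angle is a concern when maximal currents are evoked by stimulating HVC axons, because a straight cut may recruit fewer inputs than one tilted by 26°. Such experiments call for an age-matched comparison of planes. Our currents come from glutamate applied directly to excised membrane, so the HVC tract plays no part in their size and no such comparison is needed.

We will therefore keep the straight cut for all birds, average the peak currents within each bird, and compare those averages between the two stages.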